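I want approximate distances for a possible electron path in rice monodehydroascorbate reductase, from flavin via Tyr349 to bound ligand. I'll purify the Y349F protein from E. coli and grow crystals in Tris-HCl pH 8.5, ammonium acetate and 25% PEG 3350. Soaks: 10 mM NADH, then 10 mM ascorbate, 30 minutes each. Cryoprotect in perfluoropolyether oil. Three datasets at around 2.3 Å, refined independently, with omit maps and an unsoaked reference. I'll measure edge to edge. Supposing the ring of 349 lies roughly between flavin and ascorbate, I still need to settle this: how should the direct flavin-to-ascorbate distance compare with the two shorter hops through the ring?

I'll follow the ascorbate first. It can oxidise in air at pH 8.5, but a fresh 10 mM soak should leave plenty after 30 minutes, and oil will extract very little. It could displace the nicotinamide or bind only partly, so I'd check ligand identity in the omit maps against the unsoaked reference. The flavin may reoxidise, but that should barely move its edges.

Could Phe349 sit somewhere tyrosine wouldn't? Losing a hydrogen bond might shift it, but packing usually holds such a ring within a few tenths of an ångström, comparable to my coordinate error. Changing the rough picture would take an ångström or two, which seems unlikely. I do lose the hydroxyl, so I'd model that back when discussing native contacts.

Finally, the measurement itself leaves something behind. Each hop ends at the nearest ring atom, and those may be different atoms, so adding the hops omits up to 2.8 Å of ring.

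I therefore expect the direct distance to be longer than either hop and roughly comparable to their sum. It can exceed the sum if the path crosses the ring's width, or fall below it if the path bends. As a rough illustration, two 4 Å hops would suggest 7 to 11 Å directly. That describes a possible route without showing that electrons take it.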